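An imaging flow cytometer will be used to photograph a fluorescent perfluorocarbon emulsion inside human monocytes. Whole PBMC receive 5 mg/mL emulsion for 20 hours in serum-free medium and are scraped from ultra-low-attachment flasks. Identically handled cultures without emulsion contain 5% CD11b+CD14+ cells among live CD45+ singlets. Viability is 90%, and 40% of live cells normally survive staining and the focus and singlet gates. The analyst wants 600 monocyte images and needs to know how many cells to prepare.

The requirement follows from the stages a cell must pass to become a usable image.

1. Begin with S harvested cells. If a fraction v is alive and a fraction g of those survives staining and gating, the number of live events is N = S × v × g.

2. Let p be the fraction of those events in the monocyte gate. The expected number of monocyte images is M = N × p.

3. It is tempting to equate p with the unlabeled frequency f, giving 600 / 0.05 = 12,000 events. However, a monocyte is counted only if it leaves the flask and still displays CD14. Labeling may increase adherence or cause CD14 internalization, although neither cause is established. We therefore write p = f × r, where r is the labeled-to-unlabeled frequency ratio.

4. Expect r to be roughly 0.06–0.12, even with low-attachment plastic and scraping. Here p becomes 0.3–0.6%, and 12,000 events would supply only about 35–70 images. Neither proposed mechanism requires cell death, so v cannot stand in for r.

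5. Rearrange, using a cautious r of 0.05. Then N = M / (f × r) = 600 / (0.05 × 0.05) = 240,000 live events.

6. Work back to the tube: S = 240,000 / (0.90 × 0.40), or about 670,000 cells. Stop acquisition on the monocyte count.

7. Because support for this range is slim, measure r in paired cultures from several donors, including any transport delay. Recalculate with a value just under the smallest ratio.

8. A ratio of percentages cannot show where cells went, so compare absolute monocyte yields too. Inspect the flasks and stain a cold EDTA rinse, where leftover monocytes indicate adherence. Preserved numbers by CD64 and HLA-DR with dim CD14 indicate marker loss.

Increasing N reduces counting error only. If monocytes were left behind, the photographed cells may misrepresent uptake in the original population.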